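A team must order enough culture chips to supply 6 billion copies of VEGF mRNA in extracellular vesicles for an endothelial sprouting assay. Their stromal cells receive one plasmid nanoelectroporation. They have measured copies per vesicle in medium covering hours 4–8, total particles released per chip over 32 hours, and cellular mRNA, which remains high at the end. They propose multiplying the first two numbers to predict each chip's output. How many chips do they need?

1. What would that quick multiplication get wrong?

It would probably overestimate output, leaving them short of chips. Hours 4–8 may capture peak loading, which later vesicles do not match.

2. Doesn't sustained expression justify extrapolating?

No. Vesicle mRNA can peak with cellular mRNA, before particle release peaks, then fall rapidly while expression and secretion stay high.

3. How should they calculate the order?

They should measure vesicle copies (M) and particles per chip in successive 4-hour collections from poration, ending the harvest when intervals add particles but little message. They need 6 billion divided by ΣM chips, rounded up.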